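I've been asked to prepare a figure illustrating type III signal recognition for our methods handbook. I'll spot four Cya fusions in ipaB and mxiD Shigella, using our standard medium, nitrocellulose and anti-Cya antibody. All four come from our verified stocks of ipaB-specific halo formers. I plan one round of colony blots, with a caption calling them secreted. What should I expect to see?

I'm resting a claim on a quick screen alone, so I should ask which way the claim runs. A method that misses real cases misleads when its blanks are read as absences. With these blots, a fusion can inexplicably lack a halo and still be secreted in liquid, which is why blank candidates need their supernatants examined and weighed against expression.

But these four are established halo formers, under our usual conditions, and I'm making only positive claims. A halo around the constitutively secreting ipaB strain, with none around secretion-deficient mxiD, is sufficient evidence of a signal.

I expect four halos on the ipaB side and none on the mxiD side. I'll run the plates as usual, photograph the pairs together, and state that the colony assay shows Shigella recognising all four signals.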